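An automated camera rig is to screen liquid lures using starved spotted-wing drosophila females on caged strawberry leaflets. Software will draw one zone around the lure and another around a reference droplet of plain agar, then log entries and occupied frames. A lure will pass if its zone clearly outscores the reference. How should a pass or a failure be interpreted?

Begin with what the camera records. Zone time is occupied frames divided by frame rate, whatever the fly's reason for being there. Call it L for the lure and B for the blank. The score L/B can then be low either because L is small or because B is large.

With agar, B can be large. Offered agar and water in laboratory cages, these females spend upward of ten times as long on agar, for reasons still unsettled. Even food doesn't always clearly beat it, so a failure need not mean a useless lure.

It follows that you need a second reference and a measurement of how the references differ. Program roughly eight arenas apiece for lure versus agar, lure versus water, and agar versus water. Match droplet volumes and zone sizes, and keep refilling the water, which otherwise vanishes in 60–90 minutes. Turn off any subtraction of an agar baseline, since B shifts with the neighboring droplet.

Adopt refilled water if the references score similarly. Where they give a lure conflicting grades, publish both scores.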